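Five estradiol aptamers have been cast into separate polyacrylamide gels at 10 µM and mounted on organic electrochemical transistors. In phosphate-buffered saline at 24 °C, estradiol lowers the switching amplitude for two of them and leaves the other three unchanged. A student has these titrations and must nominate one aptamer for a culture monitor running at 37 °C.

These signals apparently arise when binding changes the DNA layer's thickness t, and hence its capacitance, C ≈ εA/t, with permittivity ε and area A. The ligand needs no charge. Temperature sets the unbound shape, so binding may compact the layer, extend it or change nothing. It follows that flat candidates may bind, and responders may reverse when warmed. Titrate all five at controlled gel temperatures of 21, 25, 35 and 37 °C, subtracting each temperature's blank and keeping the sign. Nominate one that responds strongly, with unchanging polarity, around 37 °C.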